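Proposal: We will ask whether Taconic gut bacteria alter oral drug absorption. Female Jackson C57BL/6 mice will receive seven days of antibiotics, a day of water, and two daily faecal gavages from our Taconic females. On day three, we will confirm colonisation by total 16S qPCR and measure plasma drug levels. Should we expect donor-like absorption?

Review: Your check establishes presence, while your claim needs something more, and such checks can stay positive when the rest fails. Mouse liver cells can stain for the enzyme that activates carbon tetrachloride yet escape injury, possibly because they activate too little. Likewise, your mice could have abundant bacteria but an incomplete donor community, hiding a real effect on absorption.

Load rebounds even without transfer. Gavage needs about a week here, whereas co-housing needs about a day. Pair each recipient with one untreated, age-matched Taconic female, add an antibiotics-only group, and sequence for donor and native variants before dosing on day three. Pilot any reciprocal transfer separately, because gavage can fail in one direction and co-housing is no proven cure.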